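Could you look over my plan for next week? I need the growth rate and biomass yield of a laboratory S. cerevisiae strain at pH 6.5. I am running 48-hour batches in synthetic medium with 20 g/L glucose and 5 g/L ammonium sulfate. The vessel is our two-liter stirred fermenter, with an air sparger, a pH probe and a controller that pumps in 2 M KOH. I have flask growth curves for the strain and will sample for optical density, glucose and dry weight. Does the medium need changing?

Your medium is fine as it is. Ammonium becomes a problem in vessels that cannot be titrated, where the acid released during its uptake accumulates and enough buffer to resist it can delay growth near neutrality. That is when mixing ammonium sulfate with urea and buffering lightly is worthwhile. Your controller adds KOH as acid appears, so the pH will stay put with the standard recipe.

1. Prepare 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 5 g/L ammonium sulfate, 20 g/L glucose and any supplements the strain requires. You need neither urea nor added buffer.
2. Calibrate the probe with pH 4 and pH 7 standards, sterilize the vessel, and add the filter-sterilized medium.
3. Bring it to 30 °C with stirring and aeration. Check the probe against a sample on a bench meter, since sterilization can shift its reading.
4. Prime the base line and set the controller to 6.5 with a narrow dead band. Begin with a slow pump speed, because this lightly buffered medium overshoots easily.
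5. Once the pH is steady, inoculate from an exponentially growing preculture to an optical density of about 0.1.
6. Log pH, dissolved oxygen and base consumption. Sample about hourly during exponential growth, and repeat the bench pH check midway and at harvest. If pH climbs late, as cells consume organic acids, connect an acid feed.
7. Obtain the specific growth rate from the slope of the natural logarithm of optical density against time, using only the exponential phase.
8. Calculate yield as dry biomass formed divided by glucose consumed, correcting for base additions and samples removed. State whether you measured it at glucose exhaustion or at 48 hours, because later growth on ethanol adds biomass.

Repeat the batch with independent precultures. Provided the log shows that the set point held, you can report the results as growth at pH 6.5.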